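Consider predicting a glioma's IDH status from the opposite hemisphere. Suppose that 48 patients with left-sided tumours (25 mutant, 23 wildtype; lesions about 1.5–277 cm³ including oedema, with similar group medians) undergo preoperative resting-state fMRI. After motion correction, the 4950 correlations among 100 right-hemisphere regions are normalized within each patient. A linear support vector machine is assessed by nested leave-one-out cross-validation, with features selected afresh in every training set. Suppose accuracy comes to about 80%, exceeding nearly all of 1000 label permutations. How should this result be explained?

The lesion volumes span nearly 200-fold, and a large tumour can disturb the opposite hemisphere through mass effect and loss of interhemispheric input. It is natural to ask whether the classifier is simply recognising large lesions.

For that to produce 80% accuracy, volume itself would have to separate mutant from wildtype patients quite well. Here the group medians are similar, so a typical mutant lesion is about as large as a typical wildtype one. A few extreme volumes in one group might help with a few patients, but they would hardly lift performance from the 25 correct answers obtained by always guessing mutant to the roughly 38 observed. The measured volumes also include oedema, so they capture the swelling as well as the tumour. Size variation mainly adds noise within both groups and is a poor explanation for their separation.

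The validation supports a real signal. Choosing among 4950 correlations in 48 patients invites overfitting, but selecting features afresh within each training set keeps the test patient out of that choice. Normalizing within each patient shares no information between patients, the classes are nearly balanced, and the permutations show that this accuracy rarely arises with arbitrary labels.

The result therefore means that right-hemisphere connectivity carries information about the IDH status of a left-sided tumour. This is biologically reasonable, because the hemispheres operate as connected networks and the two tumour types are different diseases. Mutant gliomas typically grow slowly in younger brains, allowing time for reorganisation, whereas wildtype tumours tend to arise later and disrupt networks quickly. The classifier can draw on that whole clinical difference, without the mutation acting directly on distant cortex. In this cohort, the opposite hemisphere predicts IDH status in about four patients out of five, with a rough 95% interval of 65–90%.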